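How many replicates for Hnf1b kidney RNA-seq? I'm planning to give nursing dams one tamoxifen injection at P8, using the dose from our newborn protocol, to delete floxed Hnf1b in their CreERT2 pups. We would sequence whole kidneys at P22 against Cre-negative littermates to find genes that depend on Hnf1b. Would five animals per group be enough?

Find out how much knockout you will have before choosing a replicate number. At Pkd1, a maternal dose giving some 20–30% measured kidney deletion in newborns gives only about 1% at P8–10. Your locus and driver may fare better, but at that level you would be sequencing essentially normal kidney.

Dose separate litters at P2 and P8. At P22, collect about three Cre-positive flox/+ pups per group, drawn from different litters, plus uninjected controls. Test Hnf1b directly, without relying on a reporter.

By duplex ddPCR, divide copies inside the floxed region by copies outside to get R. With the wild-type ratio as R0, percent deletion is 200 × (1 − R/R0). This struggles near 1% and reads low if excised circles remain, so run a calibrated recombined-junction assay at both ages too. Build it to reach 1% or below, merge wells for at least 100 positives, and establish background with undeleted DNA.

Hold the library order. If P8 deletion is poor, switch to P1–2, or rework the dosing and retest before you sequence.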